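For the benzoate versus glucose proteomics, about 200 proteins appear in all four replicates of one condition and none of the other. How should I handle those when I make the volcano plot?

I would leave them off the volcano itself and show them in a narrow panel on either side, labelled "detected only on benzoate" and "detected only on glucose" and ranked by mean log2 intensity. They have no measured fold change or ordinary p-value, but they may be your best results, since benzoate catabolic enzymes are often essentially off on glucose.

For the main plot, use proteins with at least three valid values in each condition, and test normalised log2 intensities with limma at a 5% Benjamini-Hochberg FDR. Convert zeros to missing values first. Keep intermediate patterns, such as four detections against one, in a supplementary table so they don't vanish between the two categories.

Then sort the 200 by strength of evidence. A protein with at least two unique peptides and an intensity well above the detection limit is convincing, whereas one near that limit could disappear after a small change. You can estimate a rough minimum fold change against a low percentile, say the first, of the other condition's intensities. Write "not detected" rather than "absent", and check that the conditions have similar identification counts and total signal, because poorer loading can create apparent exclusives.

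If you need statistics for everything together, use proDA, which models intensity-dependent dropout without filling in values. If a conventional single volcano is required, the usual Perseus approach imputes from a distribution shifted down by 1.8 standard deviations, with a width of 0.3. Give those points a different symbol and state in the legend that both coordinates depend on imputation. Avoid a constant replacement, which understates variance, and nearest-neighbour imputation, which can erase real on/off differences.

Finally, if this is a bacterium, sort the list by locus tag. Neighbouring genes switching on together are strong supporting evidence, and finding the expected benzoate degradation cluster gives you a built-in positive control.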